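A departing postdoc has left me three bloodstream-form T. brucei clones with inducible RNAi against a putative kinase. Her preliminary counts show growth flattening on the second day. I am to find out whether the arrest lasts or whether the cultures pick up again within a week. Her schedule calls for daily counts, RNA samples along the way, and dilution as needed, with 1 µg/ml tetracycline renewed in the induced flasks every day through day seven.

Asking whether growth picks up again makes me think about inducer dose. When the question is recovery after removing the drug, surplus tetracycline might follow the cells through the wash and extend the knockdown. That is when I would change to doxycycline, start near 0.3 ng/ml, and work down to the minimum that still gives complete arrest.

Here, though, tetracycline is renewed daily to the end. There is no drug-free phase for carryover to spoil. I want the RNAi fully on all week, so finding a minimum would add work without helping. Her dose stands, and this is my plan.

1. I will grow all three clones under selection in medium with tetracycline-free serum, so that the controls are properly uninduced, and check that they are doubling normally.
2. I will divide each into two flasks at 1×10^5 cells per ml and add 1 µg/ml tetracycline to one of each pair.
3. I will count at the same hour daily and dilute before cultures become crowded, recording each dilution factor. I will renew the inducer on schedule even in flasks that need no dilution.
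4. I will collect RNA at the start, on days one and two, and on day seven, with an extra sample if growth returns. Each induced sample will be compared with its untreated partner.
5. I will multiply each density by the product of all previous dilution factors and plot cumulative growth on a logarithmic axis.
6. I will repeat the run from fresh cultures to see whether the clones behave consistently.

If growth stays flat and the transcript stays low, I will report a sustained defect under continuous induction. If cells grow out and the transcript is back, I will suspect escape from RNAi. Neither result will tell me what happens when the inducer is withdrawn, and I will word the conclusion accordingly.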